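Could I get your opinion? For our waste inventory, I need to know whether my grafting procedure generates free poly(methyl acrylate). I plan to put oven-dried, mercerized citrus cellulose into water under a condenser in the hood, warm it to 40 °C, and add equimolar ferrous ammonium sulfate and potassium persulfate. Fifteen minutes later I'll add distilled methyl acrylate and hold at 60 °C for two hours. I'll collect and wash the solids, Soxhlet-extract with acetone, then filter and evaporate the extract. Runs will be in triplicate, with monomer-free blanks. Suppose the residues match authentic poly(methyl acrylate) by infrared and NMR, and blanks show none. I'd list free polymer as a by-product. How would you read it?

The fifteen-minute wait deserves the first look, because the initiator could be spent before the monomer arrives. At millimolar concentrations, ferrous iron and persulfate react in roughly seconds to minutes, so most of the initial radical burst will be over. However, each persulfate ultimately oxidizes two ferrous ions. Starting equimolar, we run out of iron with up to about half the persulfate left, somewhat less where cellulose intercepts the radicals.

Is that remainder enough? At 60 °C, persulfate has a half-life of very roughly one to two days, so a few percent decomposes in two hours. That is an ordinary radical supply for aqueous polymerization, and methyl acrylate propagates fast enough for each radical to add thousands of units. Oxygen could delay the start, and some monomer could evaporate, although we are about twenty degrees below its boiling point and have a condenser. Both would lower the yield, and neither could create a false polymer spectrum.

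Now we ask whether the residue could be something other than free polymer. Acetone dissolves poly(methyl acrylate) but leaves cellulose and its attached chains behind, and extraction near 56 °C is too mild to cleave grafts appreciably. Filtration removes grafted fines, and substantial carryover would add carbohydrate bands to the infrared spectrum. Citrus extractives would appear in the blanks. Residual monomer is largely removed by washing and evaporation, and would show vinyl signals by NMR. Some free polymer may leave in the reaction liquor and washes, so the extract could understate the total, but we are asking only whether it forms.

I would go ahead as planned. If the residues match authentic material and the blanks are clean, the risk of a false identification is small, and I would be confident listing free poly(methyl acrylate) as a by-product of this procedure.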